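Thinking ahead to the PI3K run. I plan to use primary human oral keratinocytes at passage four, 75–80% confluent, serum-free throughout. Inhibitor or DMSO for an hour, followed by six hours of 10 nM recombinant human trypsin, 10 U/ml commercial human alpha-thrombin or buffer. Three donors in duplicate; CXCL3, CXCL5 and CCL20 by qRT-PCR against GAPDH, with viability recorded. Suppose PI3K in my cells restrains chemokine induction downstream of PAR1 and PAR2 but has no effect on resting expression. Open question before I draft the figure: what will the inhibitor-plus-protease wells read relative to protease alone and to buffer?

The prediction depends on the chemokine signal coming through the PARs, so it is worth considering endotoxin in the protease preparations, which could induce the same genes. Your doses are only about 0.24 μg/ml trypsin and roughly 3 μg/ml thrombin, so ordinary contamination would deliver very little. Oral keratinocytes also tend to respond weakly to LPS, especially without the soluble CD14 and LPS-binding protein supplied by serum. A preparation would have to be grossly contaminated to rival the protease response, and nothing here suggests that.

Cell detachment or toxicity could also distort the ratios, but this trypsin concentration is roughly two thousand times below that used for passaging. It is a reasonable signalling dose for PAR2, as your thrombin dose is for PAR1, and your viability readings should reveal any substantial harm from the combined treatment.

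On your premise, the inhibitor-plus-protease wells will read higher than protease alone and further still above buffer, for both trypsin and thrombin. With DMSO plus buffer set to one, inhibitor alone should stay near one, protease alone should raise CXCL3, CXCL5 and CCL20, and inhibitor plus protease should be highest, because a brake on induction has been removed. The size of the enhancement may differ by gene, protease and donor and cannot be predicted from the design. Draft the figure with DMSO and inhibitor side by side under each stimulus, keeping the inhibitor-only bar to show that resting expression is unchanged.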